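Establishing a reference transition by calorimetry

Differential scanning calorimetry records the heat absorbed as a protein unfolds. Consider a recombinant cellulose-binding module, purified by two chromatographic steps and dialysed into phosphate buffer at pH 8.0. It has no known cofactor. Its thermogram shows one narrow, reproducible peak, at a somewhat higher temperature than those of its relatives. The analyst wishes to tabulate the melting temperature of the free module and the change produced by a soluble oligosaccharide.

Most analysts would first accept the peak temperature, or dialyse again to remove suspected leftover sugar. Neither course excludes adventitious metal. Even ordinary proteins can retain zinc on surface histidines and carboxylates, which can stabilise the fold while leaving the peak sharp. How commonly this matters is poorly established, so a paired measurement is needed.

Set aside untreated portions of protein, buffer and oligosaccharide. Equilibrate Chelex, which is initially alkaline, to the working pH. Mix each remaining solution separately with 50 mg of resin per mL for an hour, decant into metal-free plastic, and verify pH and protein concentration. Scan both sets in triplicate, with and without sugar, at equal concentration and scan rate.

Metal is suspected when Tm(untreated) − Tm(treated) clearly exceeds replicate variation. It is supported if 1 mM EDTA acts similarly, retreatment changes nothing, and one equivalent of the suspected metal restores stability.

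Tabulate the treated Tm, identified as such, and obtain the shift as Tm(treated, with sugar) − Tm(treated, alone). Chelation leaves bound carbohydrate in place, so that possibility needs its own test.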